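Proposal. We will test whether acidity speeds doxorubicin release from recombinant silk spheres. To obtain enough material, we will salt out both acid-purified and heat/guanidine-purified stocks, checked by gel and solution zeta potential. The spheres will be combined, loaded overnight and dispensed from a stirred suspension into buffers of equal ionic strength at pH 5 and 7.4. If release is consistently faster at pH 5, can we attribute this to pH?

Review. Materials with different histories are being accepted on tests made before assembly, which can miss differences that emerge afterward. Acid-purified silk can indeed give larger, more negative spheres that load more drug, despite being less negative in solution. Were each buffer to receive spheres from a different route, a purification effect could pass for a pH effect.

Here, though, every tube is filled from one mixed suspension. The two sphere types may well carry unequal amounts of drug, but both buffers receive them in the same proportions, so this cannot produce a consistent difference between treatments.

Faster release at pH 5 would therefore support the proposed conclusion for this preparation. I recommend proceeding as written and comparing the cumulative fractions released in the usual way.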